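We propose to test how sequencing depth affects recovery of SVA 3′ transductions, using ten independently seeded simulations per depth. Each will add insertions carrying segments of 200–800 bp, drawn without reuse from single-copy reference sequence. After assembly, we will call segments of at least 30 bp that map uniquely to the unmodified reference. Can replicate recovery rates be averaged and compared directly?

Review: Pseudoreplication would be the usual objection, but each run has its own seed.

The fixed acceptance criteria caught my attention, since such rules lose any true cases that lack the required property. Screening cell clones for increased CRY1 protein, for instance, can discard working clones whose total is lower, possibly through feedback. With natural SVAs, these criteria lose transductions as short as 9 bp, often the source's target-site duplication, along with those whose siblings supply extra genomic hits.

That loss requires short or multiply represented positives, and this simulation creates neither. Every correctly assembled segment will clear the floor and have one origin to match. Keep both criteria, average the ten runs at each depth, and compare the means as proposed.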